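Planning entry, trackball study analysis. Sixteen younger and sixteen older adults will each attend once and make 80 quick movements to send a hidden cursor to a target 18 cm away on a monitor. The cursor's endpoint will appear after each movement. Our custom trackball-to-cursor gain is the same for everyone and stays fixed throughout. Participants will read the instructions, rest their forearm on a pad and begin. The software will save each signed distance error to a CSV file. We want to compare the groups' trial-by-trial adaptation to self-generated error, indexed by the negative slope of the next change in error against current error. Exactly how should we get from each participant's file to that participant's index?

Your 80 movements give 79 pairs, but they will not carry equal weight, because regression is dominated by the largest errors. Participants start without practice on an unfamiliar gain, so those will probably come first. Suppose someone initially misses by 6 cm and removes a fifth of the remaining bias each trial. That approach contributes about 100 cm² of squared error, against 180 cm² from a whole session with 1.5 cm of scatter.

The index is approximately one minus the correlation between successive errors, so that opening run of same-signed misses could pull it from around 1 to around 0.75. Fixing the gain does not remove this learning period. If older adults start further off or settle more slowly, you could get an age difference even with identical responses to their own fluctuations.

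Those figures assume a learning speed, and you don't know anyone's yet. How much would a different speed change the trials you can use? At 20% per trial, a 6 cm bias falls below 0.5 cm in about 12 movements. At 5% it takes nearly 50. No single cutoff suits both people, and any leftover bias would be concentrated in whichever group learns more slowly.

You can let each person's errors locate the boundary. As you include progressively earlier trials, the confidence interval on their mean tends to shrink while performance is steady, then widen as the opening misses come in. Its minimum gives you one consistent rule for both groups.

Start with each participant's last ten trials and expand backward, one trial at a time, to the whole file. Keep the window whose robust mean signed error has the narrowest 95% confidence interval. In that window, robustly regress e(n+1) − e(n) on e(n) with an intercept, and take the negative slope as the index. Someone may never have settled, so inspect the plotted windows and flag any that are very short or still drifting.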